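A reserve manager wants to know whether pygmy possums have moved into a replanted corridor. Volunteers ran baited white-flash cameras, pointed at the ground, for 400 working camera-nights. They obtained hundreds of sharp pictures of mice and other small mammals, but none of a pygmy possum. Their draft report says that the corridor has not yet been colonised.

The draft risks declaring an occupied corridor empty, because nobody has shown that pygmy possums visit these stations.

**Why do the other photographs not settle the matter?** They prove that the equipment works, but each species responds to it differently. Julia Creek dunnarts, for instance, may appear on such cameras only about a tenth as often per night as in box traps, even while smaller mammals are readily photographed.

**What should the volunteers measure?** They need p, the independent pygmy possum detections per working trap-night, using this setup at occupied sites. A relative's rate will not do. Findings differ between labs, and cameras often beat traps, so they should check by alternating methods on the same occupied ground, removing camera bait during trapping.

**If p were 0.001, what should they report?** The chance of at least one detection would be P = 1 − (1 − p)^n = 1 − 0.999^400, or about 33%, and lower for a few new colonists. They should state P, call the survey inconclusive about both presence and abundance, and recommend the better method.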